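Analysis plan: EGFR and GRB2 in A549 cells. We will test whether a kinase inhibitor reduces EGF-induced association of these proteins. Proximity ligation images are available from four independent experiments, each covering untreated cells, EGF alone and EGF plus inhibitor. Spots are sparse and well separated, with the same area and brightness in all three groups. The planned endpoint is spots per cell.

We will count spots as planned. Counting can miss a response when clustering proteins yield larger spots without yielding more, which calls for choosing among count, area and intensity using controls. Here the spots remain sparse and constant in size, so counting is appropriate. We will apply one threshold per experiment and compare the EGF-induced change with and without inhibitor across the four experiments. Because labs differ in how spots respond to clustering, the analyst should confirm that counts separate our untreated and EGF-only controls.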